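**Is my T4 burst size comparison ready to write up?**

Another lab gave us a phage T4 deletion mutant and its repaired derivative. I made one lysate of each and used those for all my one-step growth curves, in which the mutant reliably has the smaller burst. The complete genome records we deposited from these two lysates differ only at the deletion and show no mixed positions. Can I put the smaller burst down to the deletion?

Go ahead and attribute it to the deletion, reporting the burst size ratio with its confidence interval. The time to hesitate is when a pair has been checked only at the target, because even a good laboratory's stocks can differ by a dozen or more protein-changing mutations elsewhere. Such pairs need their whole genomes compared first. Your deposited records already provide that comparison for the very lysates you assayed, so more sequencing is unnecessary. As usual, remember that a deletion can also affect overlapping or neighbouring genes.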